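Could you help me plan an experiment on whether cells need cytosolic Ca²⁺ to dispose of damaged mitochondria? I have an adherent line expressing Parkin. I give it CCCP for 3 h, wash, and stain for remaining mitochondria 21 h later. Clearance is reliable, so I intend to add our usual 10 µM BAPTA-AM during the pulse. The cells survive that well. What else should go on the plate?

Choose your BAPTA-AM dose by measuring autophagic flux before you score any mitochondria. At 10 µM the chelator can stall autophagy in general, so healthy-looking cells may keep their mitochondria without any mitophagy-specific need for Ca²⁺.

1. Set up vehicle and 2.5, 5 and 10 µM BAPTA-AM, each with and without CCCP. Load exactly as you will for clearance.
2. Give one of two matched wells 200 nM bafilomycin A1 for about 2 h before lysis.
3. Blot for LC3 and normalize for loading. Flux is LC3-II with bafilomycin minus LC3-II without it.
4. Keep only doses whose flux stays near vehicle, then count cells retaining more than five mitochondria.

Try 5 µM first. It can inhibit clearance without detectably impairing flux in Parkin-expressing RPE1 cells, but support beyond that line is thin. Replicate your blots well enough to reveal a real drop, because a nonsignificant difference is weak reassurance.

Expect a milder phenotype at the acceptable dose. If clearance falls only where flux also falls, chelation cannot establish a specific role.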